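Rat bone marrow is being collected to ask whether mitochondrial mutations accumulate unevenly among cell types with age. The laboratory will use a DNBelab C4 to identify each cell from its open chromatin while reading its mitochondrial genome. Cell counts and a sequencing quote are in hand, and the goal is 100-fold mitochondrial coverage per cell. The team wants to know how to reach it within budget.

Suppose a cell receives N mapped read pairs. A fraction f is mitochondrial, a fraction u of those is nonduplicate, and each supplies b usable bases. Across a genome of length L, depth is D = Nfub/L, so N = DL/(fub).

Since L is constant and b is limited by read length, preparation matters chiefly through f. A molecule contributes only if it stays in the cell and then amplifies. Nuclei isolation fails the first condition. Formaldehyde, borrowed from 10x, performs poorly on C4, perhaps because crosslinks compromise the second. Methanol fixes without crosslinking and can roughly quadruple f, cutting N to about a quarter if u and b hold steady.

Therefore, fix washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice. Wash in cold PBS, permeabilize for 10 minutes on ice with 0.1% NP-40 as the only detergent, wash three times, and tagment.

That gain has been little tested and depends on cell type. Measure f in a pilot, masking nuclear mitochondrial copies, and check that several thousand unique nuclear fragments remain per cell.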